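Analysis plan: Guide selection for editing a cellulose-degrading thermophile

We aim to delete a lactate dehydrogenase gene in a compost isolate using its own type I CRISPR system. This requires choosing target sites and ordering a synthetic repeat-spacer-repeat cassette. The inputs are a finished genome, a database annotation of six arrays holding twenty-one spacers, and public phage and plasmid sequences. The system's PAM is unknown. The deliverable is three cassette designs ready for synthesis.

**Boundaries.** Every design depends on where the repeat ends, so we will settle this first. Annotations of small arrays can count part of the repeat as spacer. Accepting that would give us an incomplete cassette repeat, add about 0.75 mismatches per misplaced base to natural targets and, at the 5′ end, hide the PAM within the match.

We will group arrays by repeat family, orient them using a characterized relative, and score per-column conservation from both ends of the unique spacers. Any terminal stretch of several almost constant bases will be rejoined to its repeat, and internal repeats will be checked for agreement. Variable ends beside complete repeats will stay unchanged.

**Motif.** Only then will we search phages and plasmids, omitting arrays and filtering over full spacer length. We will plot deduplicated ten-base flanks from the spacer-matching strand and require several independent spacers to support a directly adjoining 5′ motif.

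**Designs.** Cassettes will use the verified repeat and spacer lengths. Because the motif is only inferred, synthesis will wait for a plasmid interference assay.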